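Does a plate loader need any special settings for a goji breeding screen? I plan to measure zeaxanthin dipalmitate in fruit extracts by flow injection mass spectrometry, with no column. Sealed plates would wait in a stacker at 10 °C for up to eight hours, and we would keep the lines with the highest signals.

Set both the stacker and the injection compartment to 20 °C. In an LC autosampler at 10 °C, this ester's signal in goji extracts declines by approximately a tenth an hour, probably because it slowly crystallizes. At 20 °C it holds.

That behavior is known from vials, but your plates would give the same extracts the same cold wait, and you could discard good lines just because they ran last. Use 2:1 ethanol:methyl tert-butyl ether by volume, with compatible plates and seals, and screen every plate at 20 °C.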